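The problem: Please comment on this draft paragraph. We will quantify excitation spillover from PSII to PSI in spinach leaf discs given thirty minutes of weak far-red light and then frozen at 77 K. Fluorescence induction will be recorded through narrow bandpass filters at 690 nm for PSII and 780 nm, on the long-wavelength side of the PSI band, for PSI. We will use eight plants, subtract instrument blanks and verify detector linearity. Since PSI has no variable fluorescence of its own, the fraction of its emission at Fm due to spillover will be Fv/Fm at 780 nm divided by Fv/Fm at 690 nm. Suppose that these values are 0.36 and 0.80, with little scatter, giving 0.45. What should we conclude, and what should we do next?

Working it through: The arithmetic works, and I can see the logic. If spillover rises in proportion to PSII fluorescence, dividing the two Fv/Fm values gives the share of the 780 nm signal at Fm that behaves like PSII. Calling that share spillover requires the photons to come from PSI, though, and nothing here measures that.

What if PSII itself emits at 780 nm? I know that chlorophyll fluorescence has a long vibrational tail, and that leaf PSI peaks near 735 nm at 77 K. Moving to 780 nm gets further from the PSII peak, but also loses most of the PSI intensity, so it need not improve purity. Direct PSII emission would carry the same variable fluorescence as spillover. Narrow filters, blanks and linearity checks cannot remove it, and eight plants would reproduce it nicely.

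Could it be large enough to matter? If PSII directly supplies a fifth of the signal at Fm, the true fraction is 0.25 divided by 0.80, or about 0.31. If it supplies 45 percent, these numbers arise with no spillover at all. PSI is bright at this temperature, so I doubt that extreme, but an appreciable contribution seems more likely than a negligible one.

I also wonder whether P700 oxidation changes PSI's own yield during induction, but I would expect that to be too small to explain an Fv/Fm of 0.36. The far-red treatment should favour state 1, which defines the condition studied without invalidating the calculation. Spectral overlap remains my main concern.

The two explanations predict different spectra. Spillover should put a PSI-shaped band into the Fm minus Fo difference, whereas direct emission should give only the PSII shape. Since leaves strongly reabsorb at 690 nm, I would fit the far-red region instead of scaling a tail from that peak.

I would therefore report 0.45 as an apparent fraction that probably overestimates spillover. Next I would record Fo and Fm spectra out to 800 nm in identically treated discs, separate the components using PSII and PSI reference spectra, and recalculate with the direct PSII contribution removed.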